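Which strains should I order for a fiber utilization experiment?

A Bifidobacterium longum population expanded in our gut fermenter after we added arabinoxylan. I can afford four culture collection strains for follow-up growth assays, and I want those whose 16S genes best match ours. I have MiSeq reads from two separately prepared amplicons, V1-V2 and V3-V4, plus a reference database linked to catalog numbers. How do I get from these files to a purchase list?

Before ordering, get B. longum candidate lists from each amplicon separately and from the pair jointly, and measure which is least ambiguous. The joint list alone could have you paying for strains that appeared only because of uneven PCR.

That can happen because multi-region tools such as SMURF do not intersect lists. They fit counts on the assumption that a reference contributes equally wherever it amplifies. Excess reads in one amplicon can therefore lend support to references expected only in that amplicon, while miscalled bases support close relatives. With two regions, perhaps a third or more of species may be sharper in their better single region, although the evidence for that fraction is thin.

Start by preparing the database for your read length and primers, tolerating two mismatches in each primer. Remove sequences that make up less than 0.01% of an amplicon's reads, and drop references that have perfect primer matches but no reads in that amplicon. Check depth first, because a shallow library can eliminate a real but rare organism.

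Next, fit the entire fermenter community in all three ways without changing settings. Gather all B. longum groups of indistinguishable references in each output, as one organism can occupy several. Split each group's frequency evenly over its members and divide by the species total to obtain p. Then compute exp(−Σ p ln p), which is the effective number of candidates. Record all three values and draft your order from the run with the smallest.

If a single amplicon wins, look for unequal B. longum counts between amplicons and for extra joint candidates that amplify in just one.

The narrowest list can still be wrong, so confirm that each strain agrees with both read sets. If possible, Sanger sequence the full gene from a fermenter isolate, which will also reveal whether your sequence is missing from the database.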